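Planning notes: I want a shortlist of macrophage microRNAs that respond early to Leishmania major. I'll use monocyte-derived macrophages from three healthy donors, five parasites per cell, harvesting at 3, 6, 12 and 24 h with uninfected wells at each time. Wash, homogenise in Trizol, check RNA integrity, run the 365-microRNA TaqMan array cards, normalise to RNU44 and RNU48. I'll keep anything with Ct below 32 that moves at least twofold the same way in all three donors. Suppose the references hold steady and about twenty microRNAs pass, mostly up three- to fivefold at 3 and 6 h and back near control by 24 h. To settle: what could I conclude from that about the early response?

Let's start with what these cards were built for, which is mammalian RNA with human small RNAs as references. Our sample also contains parasite RNA, so we should ask whether that breaks anything. L. major lacks the canonical microRNA machinery, and the assays are sequence-specific, so it is an unlikely source of twenty false signals. Its RNA could dilute the human input, but RNU44 and RNU48 would be diluted equally, and they hold steady. Its fragmented large ribosomal RNA may add peaks to the integrity trace, which we shouldn't mistake for degradation.

Next we can ask whether the cards themselves could produce the pattern. Single-well measurements get noisy near the detection limit, and an odd card can shift many assays together. But three- to fivefold means about 1.6 to 2.3 cycles, whereas technical scatter below Ct 32 is roughly half a cycle. The error would also have to repeat in three donors, favour the early infected samples and spare the references. Fixed differences between assays largely cancel because we compare each microRNA with itself. A few borderline hits may fail individual assays, especially if their controls lie beyond Ct 32, but the overall pattern is unlikely to be an artefact.

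Finally, could handling cause a brief response? It could, but the uninfected wells at each time account for medium changes and time in culture, provided we handle them alike.

So we can conclude that exposure to L. major produces an early, largely transient change in about twenty macrophage microRNAs, mostly increases at 3 to 6 hours that subside by 24 hours, consistently in these three donors. That is a sound shortlist to take into individual assays and further donors. Whether the response is specific to Leishmania, is shared with other phagocytosed particles, or affects parasite survival is a question for the next experiments.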